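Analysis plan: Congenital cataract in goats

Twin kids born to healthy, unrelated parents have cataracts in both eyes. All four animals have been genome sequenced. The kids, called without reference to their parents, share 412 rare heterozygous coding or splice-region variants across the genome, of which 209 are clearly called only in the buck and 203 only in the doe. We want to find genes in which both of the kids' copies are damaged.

Filtering on parental genotypes loses a true gene when an allele shared by the offspring goes uncalled in its carrier parent, often beside a repeat. That would leave a shared variant with no parental source. Here, 209 plus 203 accounts for all 412, so there is no unassigned variant to investigate.

We will therefore apply the ordinary filter, keeping every gene with at least one shared variant from the buck and one from the doe. We will rank pairs by predicted effect and confirm the leading ones by Sanger sequencing all four goats.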